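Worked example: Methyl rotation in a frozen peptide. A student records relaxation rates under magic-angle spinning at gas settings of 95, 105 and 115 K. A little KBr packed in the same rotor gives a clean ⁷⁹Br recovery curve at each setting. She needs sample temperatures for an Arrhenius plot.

Around room temperature, KBr relaxation and shift thermometers can differ by about 10 K, and relaxation can inflate spans by half. Experience varies, so check both against methanol when working there.

This sample, however, is near 100 K, where T1 changes by over 2% per kelvin and lies well within its calibrated range. The usual conversion is appropriate. Fit each curve for T1 in seconds, solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶ for T in kelvin, and use those temperatures in the plot.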